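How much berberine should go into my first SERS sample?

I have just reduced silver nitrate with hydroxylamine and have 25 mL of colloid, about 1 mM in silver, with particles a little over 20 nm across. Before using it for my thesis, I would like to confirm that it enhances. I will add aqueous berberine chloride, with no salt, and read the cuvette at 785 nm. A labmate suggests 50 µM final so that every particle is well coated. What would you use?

Best answer: People usually saturate the surface with 10 µM or more, but that can cost you severalfold in signal. Without salt, berberine is also your aggregating agent, so its dose decides which clusters form. The signal peaks sharply near 1 µM, settles on a weak plateau at 10-100 µM, and is undetectable at 0.1 µM.

Add 50 µL of 20 µM berberine to 950 µL of colloid, giving 1 µM, and measure immediately. Use the band area over 1242-1308 cm⁻¹ as your readout.

If it disappoints, try a range of doses in fresh colloid, including lower ones, before discarding the batch. Take extinction spectra at equal times after mixing and look for the strongest band near 700 nm. A colour change proves little, since overdosed mixtures aggregate too. A monolayer calculation won't help either, because its answer runs from about 0.2 to 5 µM depending on the particle count you assume.

The 1 µM figure is approximate and applies to this recipe in water, so confirm it with 0.5 and 2 µM.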